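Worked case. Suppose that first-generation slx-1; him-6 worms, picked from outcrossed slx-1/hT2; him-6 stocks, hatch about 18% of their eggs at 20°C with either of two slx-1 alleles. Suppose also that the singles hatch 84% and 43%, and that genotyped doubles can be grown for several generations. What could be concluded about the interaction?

These mothers have balanced parents, and a parental balancer can influence apparent viability after it has segregated away. For unknown reasons, this genotype gives no viable progeny when derived from him-6/nT1, inviting a false claim of complete lethality.

That concern attaches to a zero resting on one stock's history. Here the stocks use hT2, the better-supported route for this double. The continuing line directly contradicts complete lethality, and agreement between alleles makes a background suppressor unlikely.

The ordinary calculation therefore applies. Independent effects predict 0.84 × 0.43, or about 36% hatching, and the supposed result is half that. Report a synthetic reduction in viability, with about 18% hatching from hT2-derived homozygotes. No rebuilding is needed.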